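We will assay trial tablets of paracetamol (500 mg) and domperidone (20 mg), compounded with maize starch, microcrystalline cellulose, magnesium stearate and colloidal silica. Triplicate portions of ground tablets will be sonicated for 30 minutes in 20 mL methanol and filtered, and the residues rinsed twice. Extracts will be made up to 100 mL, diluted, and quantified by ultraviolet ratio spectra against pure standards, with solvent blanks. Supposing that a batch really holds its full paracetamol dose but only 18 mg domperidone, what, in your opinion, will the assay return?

If this assay gave a wrong answer despite good standards and blanks, the fault would probably lie in something only the tablets experience, namely extraction or measurement in a very unequal mixture.

The fillers could absorb, scatter or hold back drug. Starch, cellulose and silica are essentially insoluble in methanol and lack significant chromophores at these wavelengths, while any dissolved stearate absorbs negligibly. Filtration and dilution leave little scatter. Hiding the shortfall would require a false signal equal to about 11% of the domperidone present, and a smooth residual background is unlikely to mimic that much of its band.

Incomplete extraction would err in the other direction. Domperidone is only slightly soluble in methanol, but a whole tablet's worth needs just 0.9 mg/mL in the initial 20 mL. Thirty minutes of sonication and two rinses should recover it, with methanol also competing well for adsorption sites. Losses of a percent or two are more plausible than a further 10%.

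The remaining concern is the roughly 28-fold excess of paracetamol. Near 285 nm, however, paracetamol is well below its maximum and domperidone is near its own. Division by the paracetamol spectrum turns that drug's contribution into a constant, which a difference or derivative removes. Provided the dilution keeps the working wavelengths on scale and domperidone within its calibration range, the main cost is poorer precision for the minor component.

The assay should return about 500 mg paracetamol and about 18 mg domperidone per tablet, or roughly 100% and 90% of label. The domperidone figure will be the less precise, but its shortfall should be read as real.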